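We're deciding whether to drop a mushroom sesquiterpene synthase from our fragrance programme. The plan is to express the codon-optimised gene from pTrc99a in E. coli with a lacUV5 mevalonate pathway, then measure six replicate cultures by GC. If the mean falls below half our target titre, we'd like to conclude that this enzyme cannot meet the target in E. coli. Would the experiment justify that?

It would only show that this particular strain falls short. On the same kind of pathway, Streptomyces pentalenene and epi-isozizaene synthases produce about three times more with a T7 vector and host than with pTrc99a. A gain that large could carry a rejected enzyme past your target, and replication won't expose it. Your fungal enzyme needs its own check, since chamomile α-isocomene synthase improves very little and source organism is no reliable guide.

Split your six cultures between two strains. Both should be DH1(DE3), or another T7 polymerase host, carrying the same p15A lacUV5 pathway plasmid. Give one the synthase in pBbE7a and the other your trc construct.

Raise them at 37°C in EZ rich plus 10 g/L glucose to an OD600 around 0.6. Follow with 0.5 mM IPTG and 72 hours at 30°C under a 20% decane layer.

Judge the enzyme by the better strain. Advance it if that strain approaches the target. If both fall well short, record that it underperforms in these two systems and prioritise another candidate.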